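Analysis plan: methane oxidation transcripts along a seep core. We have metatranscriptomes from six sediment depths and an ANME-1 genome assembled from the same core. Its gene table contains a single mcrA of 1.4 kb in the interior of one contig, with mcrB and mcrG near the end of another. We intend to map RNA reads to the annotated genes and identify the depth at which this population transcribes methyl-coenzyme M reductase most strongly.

The mapping reference must be checked before counting. This mcrA may be a truncated second copy, with the operon copy left unannotated at a contig break. Operon transcripts would then map to the similar short gene and be credited to a locus of unknown function.

1. Look for XerC/XerD-type integrases flanking the short gene.
2. Search the raw DNA from mcrG to the contig end against full-length ANME-1 McrA in six frames, using nucleotide alignment for tiny remnants.
3. Align any fragment and the short gene to that reference. Shared positions beyond assembler overlap, with different neighbors, indicate two loci.
4. Check the junctions with DNA reads and the assembly graph, and compare both contigs' coverage and affiliation.

If two loci are supported, add the fragment to the reference, assign only discriminating reads to each copy, and use mcrB and mcrG for the operon's depth profile. Reads from regions missing in the fragment remain ambiguous. If too little DNA follows mcrG, report mcrA expression without assigning a locus. This arrangement is known only from metagenome-assembled genomes, so call it probable until long reads or PCR confirm it.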